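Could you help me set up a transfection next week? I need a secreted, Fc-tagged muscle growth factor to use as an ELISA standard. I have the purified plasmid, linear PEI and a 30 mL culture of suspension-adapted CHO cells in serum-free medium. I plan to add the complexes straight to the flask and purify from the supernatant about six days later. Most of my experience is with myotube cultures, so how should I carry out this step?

Your plan is fine. In your myotube work there is reason for care, because polymer transfection of suspended myoblasts can impair their differentiation, at least in C2C12 cells. There you would begin with an attached, nearly confluent, well-covered layer. Your CHO cells are adapted to suspension and never have to fuse, so that concern does not apply.

First, confirm that your medium supports PEI transfection, since some formulations and anti-clumping additives interfere with it. Split the culture the day before so that it is growing actively, and aim for at least 95% viability. On the day, adjust it to the density given in your CHO protocol.

Dilute the DNA and PEI separately, using that protocol's amounts for 30 mL. Combine them, wait the specified time for complexes to form, and add the mixture slowly while swirling the flask. Return it to the shaker, feed as the medium supplier directs, and follow viability through the week.

Go ahead in the flask, and collect the supernatant around day 6, or sooner if viability falls sharply.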